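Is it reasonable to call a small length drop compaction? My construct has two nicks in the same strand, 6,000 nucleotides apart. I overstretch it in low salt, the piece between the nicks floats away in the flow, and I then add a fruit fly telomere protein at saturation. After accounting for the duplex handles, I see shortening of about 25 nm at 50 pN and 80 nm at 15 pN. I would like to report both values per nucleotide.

Yes, go ahead. The concern with overstretched DNA arises when the peeled strand remains on the tether, where a protein can recruit it to carry half the force and so mimic compaction. In your experiment that piece has floated away, leaving nothing in the gap to share the load. Divide by 6,000 as usual, which gives about 0.004 nm/nt at 50 pN and 0.013 nm/nt at 15 pN. State the force beside each value, since a protein generally compacts a strand less when it is pulled harder.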